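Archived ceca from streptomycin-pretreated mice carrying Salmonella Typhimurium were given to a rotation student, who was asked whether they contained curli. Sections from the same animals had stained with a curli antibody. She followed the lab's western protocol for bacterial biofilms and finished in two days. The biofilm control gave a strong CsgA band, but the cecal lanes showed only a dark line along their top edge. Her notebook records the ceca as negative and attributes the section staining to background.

Put the cecal material through three successive rounds of formic acid, freezing and lyophilization before accepting that verdict. Biofilm protocols use one treatment, which can leave tissue curli too large to enter the gel. The dark line may therefore be the very protein she wanted. Shielding by tissue debris is a possible, unproven explanation.

To prepare the material, pulverize the ceca, and any matching colons, under liquid nitrogen. Boil a 50 mg portion for 10 minutes in 500 µL of SDS sample buffer, then centrifuge for 5 minutes at 25,000 × g. Give the pellet two 500 µL water washes.

Working in the hood, suspend it thoroughly in 500 µL of 90% formic acid. Hold everything, liquid and solids together, at −80°C for an hour, then freeze-dry for 24 hours on equipment that tolerates acid. Add fresh acid and repeat until three full rounds are finished. This takes just over three days.

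Take up the final residue in 50 µL of 1× SDS sample buffer and centrifuge for 2 minutes at 25,000 × g. Without heating or delay, run 20 µL of supernatant through a 5% stack and 12% resolving gel, beside acid-treated purified curli. Transfer the whole gel, including its wells, and probe for CsgA.

Score both the roughly 15–17 kDa monomer and the 30–34 kDa dimer. If only the top line appears, treat further before making a call. Check whether that line is background by taking uncolonized ceca, and preferably ceca carrying a curli-deficient mutant, through the same procedure. A good biofilm band cannot establish that tissue fibers came apart.

Support for this procedure is limited and qualitative. She can check it by giving matched portions zero, one or three rounds and seeing whether the line fades as bands emerge. Any remaining negatives should be weighed across several mice against their colony counts, because low loads may be undetectable.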